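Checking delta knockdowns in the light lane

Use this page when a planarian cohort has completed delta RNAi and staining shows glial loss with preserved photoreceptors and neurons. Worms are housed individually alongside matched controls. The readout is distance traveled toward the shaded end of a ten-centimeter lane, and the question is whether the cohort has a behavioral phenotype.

1. Track both groups for five minutes. This is only a reference, since rest can conceal the phenotype.
2. Shake both under direct LED light for 20 minutes at 50 to 100 rpm, avoiding heating. Briefly rousing them may not tax them enough.
3. Track them again immediately, because the effect might fade.
4. Compare the groups' changes, retaining nonfinishers. A larger knockdown decline signals a deficit brought out by stimulation.
5. Confirm that controls still perform normally, and otherwise repeat more gently, because these settings have limited support.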